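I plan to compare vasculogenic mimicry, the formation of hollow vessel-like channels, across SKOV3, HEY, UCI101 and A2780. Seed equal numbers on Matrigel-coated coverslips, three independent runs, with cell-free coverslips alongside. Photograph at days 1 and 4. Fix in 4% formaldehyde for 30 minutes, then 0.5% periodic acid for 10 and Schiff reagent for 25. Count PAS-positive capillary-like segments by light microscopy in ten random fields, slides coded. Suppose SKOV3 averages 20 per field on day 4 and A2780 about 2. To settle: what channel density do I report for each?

Let's start with what turns magenta. Periodic acid oxidises sugars to aldehydes, and Schiff reagent colours them. That includes cellular glycogen, surface glycoproteins and the laminin-rich Matrigel itself. Nothing in the reaction requires a hollow space.

Now we can compare amounts. Matrigel contains roughly 10 mg/ml protein, much of it glycosylated, and cells pull it into dense strands as they form networks. A solid cord roughly 30–50 µm thick, with gathered matrix around it, can easily stain above the surrounding gel. Our cell-free coverslips show the even background, but have no cells to gather it. Small reagents cross 50 µm in seconds to a minute or so, against incubations of 10 and 25 minutes, so cords and tubes will both stain throughout. Viewed from above, both give a magenta segment, and a cavity of perhaps 10–40 µm is superimposed on its roof and floor.

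Then we have timing. Many cell types align into cords on Matrigel within hours to a day, while lumens generally take days and may never form. Photographs on days 1 and 4 show persistence, which solid cords can also have. For segment counts to equal channel counts, nearly every segment would have to be hollow, and we have no measurement of that fraction. SKOV3 could have anywhere from zero to about 20 channels per field, and A2780 from zero to about two. Even the tenfold ratio need not carry over.

So we cannot report a channel density for either line. We report about 20 and 2 PAS-positive capillary-like segments per field on day 4, with the field area, as a difference in network formation. To get channel density, we examine randomly chosen segments from each line in confocal cross-sections with cell and matrix labels, or in serial sections, and multiply segment density by the fraction with a continuous, cell-enclosed lumen.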